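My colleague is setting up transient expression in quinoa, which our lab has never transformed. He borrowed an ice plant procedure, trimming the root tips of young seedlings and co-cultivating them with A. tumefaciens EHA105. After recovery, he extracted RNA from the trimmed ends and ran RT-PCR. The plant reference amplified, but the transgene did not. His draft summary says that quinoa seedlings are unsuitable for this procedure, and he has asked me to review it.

The conclusion is premature, because a wound need not be the site of expression. In young ice plants, trimming roots improves EHA105 transformation, yet cotyledons are the tissue to harvest and roots show no GUS staining. He may likewise have thrown away his expressing tissue. That pattern has limited support and cannot be assumed for quinoa. He should repeat the infection with intron-containing GUS, which bacteria cannot splice, stain whole seedlings, and score cotyledons, hypocotyls and roots separately. He should then extract RNA from the organ that stains most consistently in a matching, unstained batch.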